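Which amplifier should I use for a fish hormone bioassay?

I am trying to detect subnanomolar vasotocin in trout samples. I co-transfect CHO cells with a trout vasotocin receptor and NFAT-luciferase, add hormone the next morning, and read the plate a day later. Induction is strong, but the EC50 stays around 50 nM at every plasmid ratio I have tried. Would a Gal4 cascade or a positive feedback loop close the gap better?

Transiently transfected cells carry wildly unequal plasmid numbers, and changing ratios leaves that spread intact. This is probably why such assays can understate sensitivity a hundredfold or more. Before building either amplifier, integrate the receptor using a selectable Sleeping Beauty transposon plus transposase. Select for about ten days, confirming that untransfected cells die. Transfect the reporter into the surviving pool and measure EC50 over 1 pM to 10 µM beside your current setup. Evidence across receptors is thin, so your shift needs measuring. Amplify only if stable cells still miss your range.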